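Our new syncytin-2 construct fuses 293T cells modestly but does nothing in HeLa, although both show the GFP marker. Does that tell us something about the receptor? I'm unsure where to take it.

Yes, the likeliest explanation is that your HeLa cells have too little MFSD2A, the syncytin-2 receptor. Its expression is low in many cell lines, and limited receptor could also explain the modest fusion in 293T. However, 293T cells usually make much more protein from a plasmid, and GFP doesn't prove that syncytin reached the surface.

I'd go straight to a receptor rescue, with a mixing experiment alongside:

1. Add the receptor. In 24-well plates, transfect HeLa at 70 to 80% confluence with 250 ng each of syncytin-2 and human MFSD2A plasmids. Include each alone, topped up with empty vector, and do the same in 293T. Stain with Hoechst at 24 and 48 hours and count cells with three or more nuclei. Fusion in HeLa only when both are present shows that receptor was limiting.

2. Mix the lines to separate receptor from expression. Transfect each with syncytin-2, then next day replate 1:1 with the other line, labelled red, at near confluence. Look for syncytia containing both colours. If HeLa can fuse as the syncytin donor but not as the target, they make functional protein and probably lack receptor. If they work only as the target, their syncytin expression or processing is the problem.

3. If HeLa fail in both roles, even with MFSD2A, try syncytin-1, which uses the widely expressed receptor ASCT2. If that fails too, check cell density and transfection toxicity. If it works, verify the MFSD2A plasmid and blot for syncytin-2 in both lines, looking for the cleaved form, since furin processing is required. If your GFP comes from an IRES or a tag, also try untagged syncytin-2 alone on its transcript, since either design may push marginal fusion below detection.

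While you wait for the plasmid, run MFSD2A qPCR on both lines, with BeWo or placental RNA as a positive control. Should the rescue work, HeLa with and without MFSD2A will give you a useful assay with very little background. Look early, around 16 hours too, because large syncytia detach and can make your best well look negative.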